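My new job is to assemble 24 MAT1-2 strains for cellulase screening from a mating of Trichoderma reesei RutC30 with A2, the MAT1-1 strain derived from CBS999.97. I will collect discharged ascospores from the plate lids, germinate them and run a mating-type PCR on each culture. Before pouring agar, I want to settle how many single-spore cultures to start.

Each PCR result will come from a spore that germinated and grew, so my counts describe recovered progeny. With these two parents, MAT1-2 accounts for only about a quarter of those, even if I pick every germling. Doubling my target to 48 would leave me with about a dozen. The enrichment of MAT1-2 among strong secretors cannot rescue that plan, because it starts from this low baseline. I need 24 / 0.25 = 96 cultures on average, or about 130 for 95% assurance at that frequency. I will start enough to have 130 growing.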